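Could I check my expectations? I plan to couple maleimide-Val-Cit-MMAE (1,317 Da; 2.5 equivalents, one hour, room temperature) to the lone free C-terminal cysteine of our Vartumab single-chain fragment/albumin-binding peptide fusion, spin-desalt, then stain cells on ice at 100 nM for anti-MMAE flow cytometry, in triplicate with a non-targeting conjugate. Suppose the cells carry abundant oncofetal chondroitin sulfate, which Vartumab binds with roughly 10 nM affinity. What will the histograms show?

Maleimide reacts quickly with a free thiol near neutral pH, so 2.5 equivalents for an hour should put one MMAE on most molecules. Could that payload hinder binding? It would need to cover the binding loops or cause aggregation, and a single 1.3 kDa group on the C-terminal tail is unlikely to do either. At 100 nM with roughly 10 nM affinity, about 90% of accessible sites should be occupied before washing, and ice keeps the conjugate on the surface with its linker intact.

So expect the Vartumab histograms to shift clearly to the right in all three replicates, while the non-targeting conjugate stays close to the detection-antibody-only background.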